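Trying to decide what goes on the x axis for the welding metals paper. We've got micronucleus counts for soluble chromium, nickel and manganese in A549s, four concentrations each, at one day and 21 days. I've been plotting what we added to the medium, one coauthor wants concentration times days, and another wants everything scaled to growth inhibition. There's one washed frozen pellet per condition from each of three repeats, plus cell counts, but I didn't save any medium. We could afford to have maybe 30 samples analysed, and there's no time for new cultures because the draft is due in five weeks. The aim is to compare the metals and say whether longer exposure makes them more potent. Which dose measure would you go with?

I'd use measured cellular metal, in nmol per million cells, with added concentration in a companion panel. Together they help separate greater uptake from more damage per amount retained.

You have 24 treated conditions, so digest the pellets individually and pool portions representing equal cell numbers from the three repeats. That leaves six slots for two untreated pools, two digestion blanks and two spiked samples. Pooling hides variation in uptake between repeats, so say so and keep the leftover digests for checking oddities. Book the ICP-MS now, confirming that they can quantify your lowest doses and report within three weeks.

Plot each repeat's micronucleus frequency against its pooled value, subtracting control metal, which matters most for manganese. Compare slopes where the burdens overlap. If the one-day and 21-day curves merge, differences in burden could explain any potency change. A steeper 21-day curve suggests more damage for the same final burden.

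Concentration times days assumes that dose and duration are interchangeable, which is part of what you're testing. It's also a poor proxy for burden, since passaged A549s can hold less chromium after weeks of chromate than after one day. If your pellets show that, note that the final burden understates the earlier load. Nickel and manganese may behave differently. Growth inhibition makes a useful supplementary comparison at equal toxicity, but it is itself a response and could hide a potency shift.

If the analysis falls through, keep added concentration, label it nominal, and compare benchmark concentrations with confidence intervals.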